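Slow electrical stimulation of rat brain slices is used to measure how far synapses can weaken. That capacity builds up for hours after dissection, more gradually in aged tissue, perhaps because of calcium changes. Testing both ages at four hours shows a deficit that mostly vanishes later.

Similarly, fly brains exposed to potassium chloride turn on activity genes later than brains stimulated by light or heat. Nobody knows why, but the usual one-hour harvest misses much of the response. Both measurements confuse being behind with being unable.

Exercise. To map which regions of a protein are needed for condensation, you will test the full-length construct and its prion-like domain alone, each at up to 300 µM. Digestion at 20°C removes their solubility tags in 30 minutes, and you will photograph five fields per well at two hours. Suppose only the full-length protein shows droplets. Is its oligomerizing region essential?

Solution. A stripped-down sample is getting a single early chance to perform. As with the aged slice and the potassium-treated brain, its response may lie beyond the endpoint. A region that only helps condensation would then be labelled indispensable.

The conclusion does not follow, and the necessary wait is much longer than in either neural example. Isolated prion-like domains can remain clear for 10–12 hours after cleavage before forming droplets, probably through slow nucleation. The photographs leave the domain's threshold undetermined. Incubate both series in chambers sealed from the moment of protease addition, at constant temperature, and compare them at one time of 12 hours or more. Reimage at 24 hours. Round droplets in the domain-only wells would show that the oligomerizing region is dispensable at those concentrations.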